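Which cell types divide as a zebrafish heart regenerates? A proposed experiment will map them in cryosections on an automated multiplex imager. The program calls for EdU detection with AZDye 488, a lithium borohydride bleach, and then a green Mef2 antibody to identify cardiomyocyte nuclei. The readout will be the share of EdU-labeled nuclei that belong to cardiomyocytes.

Fluorescence adds, so later green intensity equals background plus Mef2 plus surviving EdU signal. Subtracting background isolates Mef2 only when the last term is negligible. In paraffin-embedded mouse intestine, that term stays large after two borohydride treatments; in zebrafish cryosections, it would have to be measured by reimaging bleached nuclei before restaining.

Before the click, however, it is zero in any tissue. Therefore, program the imager to record Mef2 first, bleach with 1 mg/mL lithium borohydride for 15 minutes, and confirm that green has cleared. Then click EdU and leave that channel to it.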